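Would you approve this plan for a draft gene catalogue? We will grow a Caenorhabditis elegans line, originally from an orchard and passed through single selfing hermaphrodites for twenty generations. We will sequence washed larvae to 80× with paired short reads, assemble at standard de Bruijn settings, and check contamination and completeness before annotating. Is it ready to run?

Whenever two chromosome sets must yield one sequence, I ask how much they differ. At around 1% or more, a small change of setting can shatter an assembly, adding about half in redundant pieces while losing real sequence, probably because alleles assemble apart. One then maps reads back to look for abnormal depth and heterozygosity.

That failure requires plentiful differences between homologues. Selfing halves heterozygosity each generation, so twenty rounds leave an expected millionth of the starting amount, plus a few new mutations, in a species that is largely homozygous already. Your assembler will effectively see one version of each locus. Go ahead as written.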